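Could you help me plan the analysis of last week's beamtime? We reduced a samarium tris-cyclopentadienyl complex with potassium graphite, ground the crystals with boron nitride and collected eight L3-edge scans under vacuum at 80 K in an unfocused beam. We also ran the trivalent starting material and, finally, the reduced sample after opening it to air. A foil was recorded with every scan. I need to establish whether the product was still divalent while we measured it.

The usual approach is to compare the positions of the white lines, the main absorption peaks, and its flaw is that some divalent ions barely shift. That happens in 4fⁿ5d¹ tris-cyclopentadienyl complexes of metals such as Gd, Dy and Ho, whose diffuse extra electron lowers the peak by only 0.2–1 eV. Those need a qualitative second-derivative check, in which a minimum 2–3 eV below the precursor's peak weakens in a 1:1 mixture and vanishes on reduction.

Your metal is samarium. Its added electron enters the 4f shell, giving 4f⁶5d⁰ and lowering the white line by 7–8 eV. Peak position will answer your question, so proceed as usual.

1. Align every scan using its foil spectrum. Subtract the pre-edge background and normalize the edge step in the same way throughout.
2. Overlay the first and last scans of the product before averaging. If they differ, keep the scans separate so that you can follow the change.
3. Locate the white-line maximum, where dμ/dE = 0, for the product and the starting material. A divalent product should peak about 7–8 eV lower.
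4. Inspect the product at the starting material's peak energy. A second peak there indicates Sm(III). Growth over successive scans points to oxidation during measurement, whereas a constant peak suggests that the contaminant was present by the first scan.
5. Examine the air-exposed spectrum. The lower peak should have lost intensity to the trivalent position, which confirms your assignment.

If the lower peak dominates and stays steady, report that the product was predominantly divalent in the beam. Measure known mixtures before attaching a purity figure to that statement. A faint shoulder on the rising edge is no cause for concern, because Sm(II) keeps that feature in this ligand family.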